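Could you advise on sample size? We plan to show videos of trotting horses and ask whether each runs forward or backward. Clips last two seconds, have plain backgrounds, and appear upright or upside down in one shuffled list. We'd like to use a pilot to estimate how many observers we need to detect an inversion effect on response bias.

Before counting observers, consider that your list varies something obviously abnormal while asking about a less obvious abnormality. People may then partly report the wrong one. An upright horse could invite "forward" simply by looking ordinary beside inverted ones, and you would be sizing the study to detect a product of your list.

With talking faces, interleaving can itself favour "forward" for upright clips and slow responses to inverted ones, probably through response association and switching costs. Blocking appears to remove both while sparing the sensitivity difference. For horses this is only a suspicion.

Pilot with separate orientation blocks, giving half the observers each order and randomizing equal numbers of forward and backward clips within blocks. Base your sample size on that version. To settle whether shuffling matters, randomly assign observers to both designs, with equal trial counts, and test the design-by-orientation interaction.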